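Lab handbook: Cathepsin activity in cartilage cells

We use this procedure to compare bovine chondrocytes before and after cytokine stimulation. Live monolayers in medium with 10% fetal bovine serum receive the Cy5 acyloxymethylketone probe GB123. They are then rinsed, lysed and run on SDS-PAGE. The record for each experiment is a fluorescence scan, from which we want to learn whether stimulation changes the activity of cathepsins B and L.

Bands on these scans arise in two ways. The probe's warhead reacts with active cathepsins, but the non-quenched probe also labels carried-over serum albumin without using its warhead. Both signals survive SDS-PAGE.

1. Pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO. This tests dependence on protease activity.
2. Add 1 µM GB123 or its inactive amide analog, GB125, for four hours. The analog tests dependence on the warhead. Include a vehicle-only lane, which should be blank.
3. Scan the whole gel. Expect a strong band near 66 kDa with both compounds, even after inhibitor. It does not by itself mean that reagents were swapped.
4. Quantify individual bands at roughly 24–35 kDa, accepting only those that JPM-OEt suppresses and GB125 leaves unlabeled. Whole-lane totals would count albumin as activity.
5. If background interferes, try quenched GB119, which labels albumin only weakly but may miss cathepsin B.

The supporting evidence is qualitative and covers one probe family, so establish the GB125 pattern in chondrocytes before comparing treatments.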